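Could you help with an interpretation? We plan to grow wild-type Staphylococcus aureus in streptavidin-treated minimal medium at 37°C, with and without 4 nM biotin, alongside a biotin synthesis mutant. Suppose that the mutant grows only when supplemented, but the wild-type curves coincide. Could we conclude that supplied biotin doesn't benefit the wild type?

Contamination with biotin is the obvious worry, but your mutant would answer that. My concern is drawing a general negative from one comfortable condition, where whatever makes a factor useful may be missing. An extract can seem inert on isolated pigment cells because the hormone signal that it amplifies, normally sent by neighbouring cells, is absent.

Your comfortable condition is 37°C, where making biotin may not limit growth, so you could dismiss a real benefit. In this species, biotin can do nothing detectable at the optimum yet cut the doubling time by about a third at 30°C, possibly because membrane adaptation raises demand. Labs' results are mixed, so check your strain. Repeat the comparison at 30°C, allowing about 40 hours, and until then write only "no benefit detected at 37°C in this medium".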